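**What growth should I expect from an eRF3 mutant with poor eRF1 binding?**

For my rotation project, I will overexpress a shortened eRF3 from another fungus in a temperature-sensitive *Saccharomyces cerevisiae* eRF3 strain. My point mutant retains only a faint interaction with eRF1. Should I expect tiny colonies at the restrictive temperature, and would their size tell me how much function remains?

People usually read colony size in that strain as remaining function, but this can underrate a weak binder. You may get weak growth there and good growth once the host's eRF3 is depleted. Possibly the inactivated protein still occupies eRF1, or possibly the mutant tolerates heat badly. There is little evidence and not every lab sees the same thing, so find out with your construct.

Put the chromosomal gene under tet-OFF control, use selective plates with 7.5 μg/ml doxycycline, and verify loss of the host protein on a blot. Spot both strains at one restrictive temperature with your mutant, wild type, empty vector and a partly impaired mutant that binds normally. Keep a duplicate depletion plate at normal temperature.

Large colonies would also need this check if your protein self-assembles, since a resident copy can then disguise a defect.

If only the cooler plate restores growth, write the mutant up as heat-sensitive. If the strains match, your first reading stands. If they differ at the same temperature, go with the depleted strain.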